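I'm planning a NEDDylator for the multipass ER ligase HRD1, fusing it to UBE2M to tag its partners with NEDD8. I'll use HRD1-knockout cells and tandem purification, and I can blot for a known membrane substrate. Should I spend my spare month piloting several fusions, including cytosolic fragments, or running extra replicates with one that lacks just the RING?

Competition from native HRD1 is the usual worry, but your knockout removes it. I'd look harder at relying on one nearly intact construct. Retained parts can stifle the rest, so a bigger deletion sometimes works better. In a fly enhancer, destroying one set of binding sites can silence expression, while also destroying a second, repressive set revives it.

Your membrane region might be such a burden, leaving every replicate short of real substrates. With the related ligase AMFR, the RING deletion is expressed but barely labels, whereas short cytosolic fusions label even a membrane-anchored substrate. The cause is unproven, so for HRD1 this remains a suspicion.

Run the pilot. Make three RING-free fusions: the smallest plausible cytosolic binding segment, a longer version, and your RING deletion. Against unfused HRD1, check expression, total NEDD8 conjugates and modification of your known substrate. Screen whichever pass both activity tests.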